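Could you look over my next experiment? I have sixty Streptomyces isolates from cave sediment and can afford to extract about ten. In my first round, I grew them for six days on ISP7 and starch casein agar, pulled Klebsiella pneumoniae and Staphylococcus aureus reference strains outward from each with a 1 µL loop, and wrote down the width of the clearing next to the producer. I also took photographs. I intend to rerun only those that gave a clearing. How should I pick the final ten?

Please don't exclude the zeros yet. An indicator can flourish next to an active producer and be suppressed farther away, which your measurement would miss. Klebsiella on ISP7 deserves the closest look. Evidence for this pattern is limited and its frequency in other combinations is unknown, so inspect those too.

1. Go back to the photographs and follow every streak to its end, looking for thin or empty regions. This matters most, because an isolate discarded now gets no second chance. Your loop could itself have produced fading tails, so rerun anything doubtful or lacking an even control.

2. For the rerun, swab on a 0.5 McFarland suspension uniformly. Use all the available length, leave about 2 cm between streaks, and mark where each begins and finishes.

3. Inoculate replicate producer-free plates the same way, matching medium and age. Require even growth from mark to mark, and use their variability to set your threshold for thinning.

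4. With the control alongside, assign every region to normal, impaired or no growth, and record its limits from the producer's edge. Its length is the end distance minus the start distance. Sum complete and partial inhibition separately. For a lone clearing at the producer followed by normal growth, your original measurement is enough.

5. Flag cases where growth is stronger near the producer than beyond. Record whether it is a continuous film or scattered colonies, since the latter may be resistant variants.

6. Retest flagged isolates from fresh inoculum, this time stroking toward the producer. Real suppression should reappear at a similar distance, whereas a shortage of cells moves to the end of the stroke.

Choose your ten from all isolates with repeatable inhibition anywhere along the streak, and treat as inactive in these conditions only those matching the controls throughout. A distant zone establishes neither potency nor mechanism, so test serial dilutions of the extracts to help confirm an inhibitory compound.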